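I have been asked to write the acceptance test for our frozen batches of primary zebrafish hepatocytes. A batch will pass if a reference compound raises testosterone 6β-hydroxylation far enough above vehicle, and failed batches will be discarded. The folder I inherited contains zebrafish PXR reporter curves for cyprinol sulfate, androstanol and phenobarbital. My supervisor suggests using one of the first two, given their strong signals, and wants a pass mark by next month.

Our two favorites are a bile salt and a steroid, both kinds of molecule that liver cells routinely process. Faster clearance is only a hypothesis, but such compounds can look excellent in a reporter and induce weakly in hepatocytes. Cyprinol sulfate might add only a fifth to baseline, so ordinary scatter could have us discarding healthy batches.

I will therefore take only the dose ranges from those curves. Phenobarbital is my leading candidate, despite fish having no constitutive androstane receptor, because I expect its ceiling to be around twice androstanol's. It needs nearly 1 mM for half its effect, so I must go up to about 3 mM and watch viability.

That expectation rests on little evidence. I will first run all three for 48 hours on batches we trust, fit Hill curves, and choose the compound and tolerated dose that separate best from vehicle. Extra wells with replenished steroid or bile salt will test for depletion. The pass mark will come from the spread of induction among those good batches.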